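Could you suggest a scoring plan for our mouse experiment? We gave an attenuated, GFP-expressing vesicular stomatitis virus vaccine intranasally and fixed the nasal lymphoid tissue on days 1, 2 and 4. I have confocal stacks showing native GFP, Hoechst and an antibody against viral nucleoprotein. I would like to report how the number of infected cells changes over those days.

Compare the two markers at every time point before counting green cells. In fox tonsils given a GFP rabies vaccine, they coincide on day 1, but nucleoprotein then accumulates and some strongly stained cells lack GFP. Requiring green therefore undercounts later days. That evidence is thin, and your virus may differ, so check directly. Find cells in the nucleoprotein channel, with a threshold from unvaccinated and secondary-only controls, and then record their GFP. If the share lacking GFP grows, define infection by nucleoprotein and report GFP as a secondary attribute.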